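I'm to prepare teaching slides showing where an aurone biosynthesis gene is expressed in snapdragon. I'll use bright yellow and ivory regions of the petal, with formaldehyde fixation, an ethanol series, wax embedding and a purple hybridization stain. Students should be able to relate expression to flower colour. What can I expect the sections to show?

My instinct says purple only, but I'm treating "vulnerable to processing" as "entirely removed". When there's plenty to begin with, a surviving fraction may be ample. That's why mass spectrometry can find ubiquitin's fragile attachment to cysteine in an abundant, unreduced sample, even after boiling.

My vulnerable material is the soluble yellow pigment. If I count it lost in the ethanol, I could rinse away the class's clearest illustration without ever seeing it.

In this species, yellow and magenta can actually remain in wax sections, and leave during dewaxing and hybridization. So I expect yellow first and purple later. I'll skip eosin and check one section, since my solvent times might matter. If yellow shows clearly, I'll photograph every section in wax, repeat after development, and give students both views aligned by the veins.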